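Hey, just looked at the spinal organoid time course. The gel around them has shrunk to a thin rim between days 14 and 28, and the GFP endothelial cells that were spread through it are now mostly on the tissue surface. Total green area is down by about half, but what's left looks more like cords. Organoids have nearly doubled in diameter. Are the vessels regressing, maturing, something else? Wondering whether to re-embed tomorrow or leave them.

My best bet is normal remodelling, probably with some vessel pruning, so I'd leave most of them tomorrow. The gel is a temporary carrier: as it degrades and the organoid expands, endothelial cells reach the surface, form networks and can grow inward. A thin rim alone doesn't need replacing. Cords are encouraging but don't prove maturation, and green area can halve simply because cells bunch together or move out of view.

This is better established for cerebral organoids, so check yours:

1. Fix two or three, then clear them or cut thick sections and stain for CD31, podocalyxin, collagen IV and cleaved caspase-3. Connected cords with lumens and basement membrane suggest maturation. Dying endothelium and empty collagen IV sleeves indicate regression.
2. Look for GFP inside the tissue, since ingrowth is the expected next step and would also reduce the visible signal.
3. Image the same live organoids every two or three days for a week, tracking cord length and junctions. Stable connections are reassuring, whereas beading and fragmentation mean loss.

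If they're regressing, first check that they're getting fresh VEGF, around 20 to 50 ng/mL, and feed more often now that the tissue is so much larger.

Re-embed if cords start peeling off or you need outward sprouting. You could try three or four tomorrow as a comparison, adding fresh gel over the existing rim, since stripping it would tear the cords. Be aware that new gel may draw endothelial cells away from the tissue.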